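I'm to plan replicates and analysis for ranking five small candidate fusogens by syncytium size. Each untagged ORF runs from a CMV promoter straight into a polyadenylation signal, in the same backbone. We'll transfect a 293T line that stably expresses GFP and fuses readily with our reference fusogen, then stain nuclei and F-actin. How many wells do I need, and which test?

The obvious worry is that the cells won't support fusion, but the reference protein settles that.

I also notice that I'll be judging possibly feeble proteins in fluorescent cells. When a marker shares a construct with the thing being tested, it may alter the result while making everything look healthy. With IRES-GFP downstream, a weak fusogen can score as dead in green cells, for reasons unknown, and I'd be replicating a false ranking.

But that requires a cassette on the candidate's transcript. Our GFP comes from the genome, and nothing follows the ORFs. They are already untagged and expressed alone, which is the format that activity calls should rest on.

So I'll use these plasmids as they are, with empty vector and the reference alongside. For each construct that fuses, I'll record frequency and sample at least 30 syncytia across four wells, averaging two measurements for each diameter. Then I'll run Kruskal-Wallis followed by Dunn's test.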